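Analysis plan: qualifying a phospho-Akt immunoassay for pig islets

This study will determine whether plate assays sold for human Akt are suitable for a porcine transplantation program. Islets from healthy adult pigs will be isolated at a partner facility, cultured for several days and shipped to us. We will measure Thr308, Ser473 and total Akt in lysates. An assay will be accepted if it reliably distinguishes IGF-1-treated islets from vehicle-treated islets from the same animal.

Rejecting an assay because IGF-1 gives no signal could blame the kit for unresponsive tissue. In similarly handled human islets, ongoing mTOR/S6K1 feedback on IRS often prevents ligand from activating Akt. We will therefore include a control that reduces this feedback. Human findings are inconsistent and their extension to pigs is an assumption, so immunoblots will verify the control first.

Following overnight recovery in serum-containing medium, sets of 150 islets in 1 mL will receive vehicle, IGF-1 (100 ng/mL), MSDC-0160 (10, 20 or 50 µM), or both agents for 90 minutes at 37°C. Another set will be starved and briefly pulsed with IGF-1, with its own vehicle. All will be lysed cold with phosphatase and protease inhibitors.

The endpoint is the phospho-to-total Akt ratio divided by the matching vehicle ratio. If ligand alone reproducibly raises both sites, it will serve as the reference. Otherwise, we will use the lowest-dose combination that exceeds vehicle and ligand alone while reducing phospho-S6/total S6. A kit will fail only if it misses an increase confirmed by blot.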